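A sharp-edged black gap beside a bright wrinkle is a warning on a fluorescent gelatin slide. Dark areas are supposed to show where cancer cells have digested the coating. This one suggests that cells have torn it aside, probably by traction, and scoring it would exaggerate digestion.

On a bacterial plate, the warning is a clear streak far from any antimicrobial producer. Pouring on the agar that carries the test bacteria has probably swept the active peptide across the surface. Both patterns invite a chemical or biological explanation for something that was physically moved.

Exercise.

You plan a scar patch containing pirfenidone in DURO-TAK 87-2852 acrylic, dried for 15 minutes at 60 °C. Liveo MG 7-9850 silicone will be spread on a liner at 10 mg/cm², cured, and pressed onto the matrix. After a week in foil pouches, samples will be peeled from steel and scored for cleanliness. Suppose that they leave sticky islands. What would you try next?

Solution. A film that was only pressed into position is being pulled, and such films can relocate without any chemical change. The silicone matches the gelatin or peptide, the acrylic is its support, and the peel provides the force. The islands may therefore be sound gel that never bonded well. Reading them as breakdown in storage would waste effort on packaging or stabilisers.

The slide and plate can often be rescued by careful scoring, but this patch needs rebuilding. Coat uncured silicone onto the acrylic and cure it there, which probably allows it to wet and anchor first. Two other settings are worth changing as a precaution, because curing on the matrix depends on dryness and thickness. Bring residual solvent under 1%, starting with one hour at 80 °C, and increase the borderline 10 mg/cm² to 15–20. Spread the 1:1 mixture within 30 minutes, cure at 80 °C for 20 minutes, and repeat the steel test before committing a batch.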